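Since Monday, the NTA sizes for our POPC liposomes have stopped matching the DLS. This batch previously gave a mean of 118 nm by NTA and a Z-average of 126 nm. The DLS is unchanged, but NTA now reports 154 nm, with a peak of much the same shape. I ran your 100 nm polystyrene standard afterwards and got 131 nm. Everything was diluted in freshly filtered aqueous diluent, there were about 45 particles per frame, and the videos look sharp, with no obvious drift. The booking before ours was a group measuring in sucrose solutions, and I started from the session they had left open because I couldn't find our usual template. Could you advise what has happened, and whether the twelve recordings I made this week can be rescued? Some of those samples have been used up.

You have probably inherited a wrong setting from the open session, in which case all twelve recordings should be recoverable without fresh sample. NTA measures diffusion and converts it to diameter using temperature and viscosity. Your liposomes and the standard both read 1.31 times too large, which points strongly to a shared scaling error.

Calculated diameter is inversely proportional to the entered viscosity, so a sucrose value higher than water's would make your particles read smaller. Yours read larger, so a simple leftover sucrose viscosity cannot be the explanation, and you need to check which inherited setting is actually wrong. A viscosity of about 0.68 mPa·s would do it, against 0.89 for water at 25 °C. That is close to water at 37 °C, so look for a manually entered temperature too. The other candidate is the distance calibration, where a nanometres-per-pixel value about 13% too low would give the same error.

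Compare those three settings with an older, good file. If one differs, copy the recordings, correct it and reprocess the standard first. Once that returns to about 100 nm, apply the same correction to all twelve.

If the settings match, suspect residual sucrose in the fluidics, which would really slow the particles and make them read large. That would take roughly 10% sucrose, so it is unlikely to persist across twelve samples. Flush thoroughly and run fresh beads from a clean template to check. Carryover would vary between runs, so those sizes could only be treated as approximate.

For a confirmed constant error, dividing diameters by 1.31 is a reasonable fallback if reprocessing fails, and brings your 154 nm back to 118 nm. Keep the originals and record the correction.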